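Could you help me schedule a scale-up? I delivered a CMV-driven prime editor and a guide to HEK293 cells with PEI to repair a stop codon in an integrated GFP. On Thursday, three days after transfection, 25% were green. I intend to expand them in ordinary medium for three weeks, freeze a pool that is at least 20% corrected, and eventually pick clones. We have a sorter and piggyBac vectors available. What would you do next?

Keep measuring the green fraction before you commit to that schedule. In unselected HEK293 cultures it can drop considerably after day three, although the repair is permanent. Probably the cells that received enough PEI and plasmid to be edited were also harmed most. A lag of d doublings leaves p/[p + (1 − p)2^d] from a starting fraction p, so a single doubling would put you near 14%, below your target. The evidence is narrow and the cause is inferred, so get your own numbers.

1. Run flow every three days until the value settles. Divide it by Thursday's to obtain retention, and only compare constructs at equal culture ages.

2. Sort green and dark cells and let both recover. Combine green cells 1:1 with dark cells, and separately with the parental line. Read them every three days for twelve days. If these hold while the original flask declines, suspect delivery rather than a cost of the repair.

3. If GFP has a linked resistance marker, grow cells with and without its drug to check for reporter silencing.

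4. Try low-toxicity reagents alongside PEI and pick by late yield. Expect them to shrink the loss without abolishing it.

5. If you still fall short, put editor and guide into piggyBac, replacing CMV with CAG. Once integrated, a CMV editor can do worse than transient lipofection, possibly through silencing, although the penalty in a combined vector is unmeasured. Join puromycin resistance to the editor through P2A and keep selecting, so edits can accumulate over weeks. Should editing be poor after about a week, verify editor expression before redesigning the guide.

6. Excise the transposon from the pool before cloning, since some clones resist removal. Use excision-only transposase and thymidine kinase counterselection, so include that marker in your vector. Confirm by qPCR, because unexcised cells can survive.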